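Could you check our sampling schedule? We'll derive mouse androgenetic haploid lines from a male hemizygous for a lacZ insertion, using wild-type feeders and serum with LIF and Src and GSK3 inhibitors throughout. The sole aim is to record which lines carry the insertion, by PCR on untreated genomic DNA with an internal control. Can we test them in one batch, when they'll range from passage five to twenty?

Feeder carryover won't create false positives, since your feeders lack lacZ. Unequal time in a derivation medium is another matter, because slowly fading marks can make older cultures differ from younger ones. In yours, paternal methylation at the H19 and IG regions declines with passage, probably driven by serum. Anyone needing those imprints should retain the inhibitors and LIF but change to serum-free N2B27 after a passage or two.

For this to mislead you, however, the readout would have to depend on methylation. Your older lines may well lose some, but ordinary PCR detects the insertion whether or not the DNA is methylated. Keep your medium and run the single batch, with the usual positive and no-template controls.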